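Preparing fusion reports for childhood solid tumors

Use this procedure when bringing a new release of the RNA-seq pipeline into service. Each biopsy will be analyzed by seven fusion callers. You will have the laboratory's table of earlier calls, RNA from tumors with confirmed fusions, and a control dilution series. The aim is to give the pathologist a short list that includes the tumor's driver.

1. Require three callers to agree on an unordered gene pair. Two votes admit many false calls, while unanimity loses real ones.

2. Remove pairs seen in over 10% of earlier cases, same-strand neighbors under 200,000 bases apart, and calls where no caller reaches four reads. This clears residual noise. Check that our commonest driver falls below that frequency.

3. Always exempt known pathogenic pairs supported by at least two callers. A true fusion can look common in the table and be deleted despite agreement. This is known from one pair in a synthetic control, and its rate in patients is unknown.

4. Run the confirmed tumors and dilutions unfiltered, filtered, and filtered with the exemption. Look up each lost fusion's frequency, spacing and reads, because the filter responsible could also remove unlisted drivers. List any positive lost to frequency.

5. Review single-caller hits on listed pairs separately. Confirm these and other rescues independently, since most additions are irrelevant.

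Approve the release only with the exemption switched on.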